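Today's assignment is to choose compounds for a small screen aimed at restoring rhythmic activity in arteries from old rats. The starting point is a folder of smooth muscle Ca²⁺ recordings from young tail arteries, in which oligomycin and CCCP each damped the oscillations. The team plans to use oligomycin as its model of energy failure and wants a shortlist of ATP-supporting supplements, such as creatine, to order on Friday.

The whole shortlist assumes that oligomycin stops the rhythm by depleting ATP. However, a blocked synthase can also drive up reactive oxygen species (ROS), which can damp oscillations themselves. CCCP might merely look similar because it depolarizes mitochondria. We could end up screening energy supplements against a largely oxidative effect.

Before ordering, I will do the following.

1. I will set up the deciding experiment, crossing vehicle, oligomycin (1 µM for 20 minutes) and CCCP (1 µM) with either no antioxidant or 10 µM MitoTEMPO. Every artery gets a recording before and after treatment.
2. I will fit an asymmetric least squares baseline to each cell's F/F₀ trace and divide by it. I want spike height and rate, plus the slow plateau, which should hold steady if Ca²⁺ entry is intact.
3. I will score inhibition as 1 − after/before and test directly whether MitoTEMPO lowers it, using Welch's test on unpaired groups and counting animals as replicates.
4. I will measure total ROS alongside superoxide, which alone could miss the increase. Pyocyanin and N-acetylcysteine will be my positive and negative controls.
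5. I will check with TMRE that depolarization is confined to CCCP.
6. If the flash lamp is free, I will photorelease IP₃ to see whether oligomycin spares release and added CCCP blocks it.

If MitoTEMPO protects against oligomycin only, our model is at least partly oxidative and the shortlist needs rethinking. Protection against both would suggest ROS as a common cause. With no protection, I will keep the supplements only once I know that ROS stayed down and ATP dropped. If oligomycin does nothing in my hands, I will combine the drugs, since CCCP could consume ATP by reversing the synthase.

The evidence rests on opened vessels at room temperature, and not all laboratories agree. I will therefore run this under our actual screening conditions.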